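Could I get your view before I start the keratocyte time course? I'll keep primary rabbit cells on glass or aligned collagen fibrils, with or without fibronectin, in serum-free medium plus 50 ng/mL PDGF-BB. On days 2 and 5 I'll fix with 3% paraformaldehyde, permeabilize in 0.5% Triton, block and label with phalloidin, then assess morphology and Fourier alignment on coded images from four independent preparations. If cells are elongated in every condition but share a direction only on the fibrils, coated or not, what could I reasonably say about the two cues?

Let me start with what the images measure. Phalloidin labels filamentous actin, so I'd ask whether it could miss enough of each cell to give you the wrong shape or direction. Keratocytes in PDGF-BB generally have few stress fibres, but they have cortical actin along the body and actin in their processes, and your fixation preserves that well. You might lose the faintest tips, which would shave a little off the length without turning the long axis. To invent your result, the stain would have to reveal processes pointing one way and hide the others, only on fibrils. I can't see how it would, with identical staining and coded images, so I'm happy with the readout.

Now for the comparisons. Cells elongate even on uncoated glass, so neither fibrils nor added fibronectin is needed for that shape. It fits the usual response to PDGF-BB, although all your groups receive it, so you aren't testing that directly. Fibronectin on glass gives no common direction, while fibrils do, and coating them doesn't remove it.

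If that holds on both days across the four preparations, with the shared axis matching the fibrils, you can say that aligned collagen sets the orientation of these elongated keratocytes, and that fibronectin neither aligns them by itself nor prevents them from following the fibrils. I'd run the time course as planned.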